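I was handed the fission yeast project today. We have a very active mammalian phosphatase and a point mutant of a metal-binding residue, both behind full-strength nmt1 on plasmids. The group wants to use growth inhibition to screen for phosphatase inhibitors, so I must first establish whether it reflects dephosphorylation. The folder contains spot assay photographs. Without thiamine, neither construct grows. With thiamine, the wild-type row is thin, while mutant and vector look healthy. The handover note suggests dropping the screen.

Before dropping anything, I need to explain that thin row. Thiamine turns nmt1 down but leaves some transcription, and each phosphatase molecule can act repeatedly. That plate could be showing inhibition at a low dose. Removing thiamine raises expression so far that even a crippled enzyme might stop growth. Two empty rows therefore can't tell me that catalysis is dispensable.

I'll transform afresh and keep thiamine in the selective plates and precultures, so that I am less likely to enrich suppressors. I'll note whether wild-type colonies are rare or tiny. For several independent transformants of each construct and the vector, I'll wash the cells, adjust to OD600 1.0, and prepare fivefold dilutions. Then I'll spot 4 µL on selective minimal medium with and without thiamine and allow three to five days at 30°C. My confidence in loading has to come from the matched densities and replicates.

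I'll score the thiamine plate first, using each plate's own vector row as its reference. A displacement of k spots means about 5^k-fold. If wild type alone struggles with thiamine, I have support for catalytic dependence, even if induction stops both. That would also be the expression level to explore for screening.

If both look normal with thiamine, I'll turn to the induced plate. Should both fail there, I have no answer yet and need intermediate expression. If both struggle even with thiamine, I'll use an attenuated promoter or a single integrated copy.

I also need a blot showing that the mutant is made, remembering that nmt1 takes most of a day to induce. Residual activity is just my hypothesis for this enzyme, and the excess mutant could instead be sequestering partners. I'll test it in a phosphatase assay or add another active-site substitution. If the double mutant grows without thiamine at similar protein levels, leftover catalysis is the likely explanation.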